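When little binds, does that mean there's little to bind to? Put a few biotins on a nanoparticle, on tethers the same length as its dense polymer coating, and even streptavidin attaches poorly. The biotins are all there, probably lost among the neighbouring chains.

Now grow amyloid-beta fibrils with a polymer called an amphipol. The usual dye, thioflavin T, hardly responds, yet an electron microscope shows plenty of fibrils. The polymer may be covering the dye's sites. Each assay needs its target to be exposed as well as present.

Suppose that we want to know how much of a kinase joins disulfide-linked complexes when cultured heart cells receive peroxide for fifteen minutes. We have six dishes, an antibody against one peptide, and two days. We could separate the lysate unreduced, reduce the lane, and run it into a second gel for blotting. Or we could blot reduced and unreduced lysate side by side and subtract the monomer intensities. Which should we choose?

Subtraction treats a difference in binding as a difference in amount, across samples whose chemistry differs. Any loss of access then passes for loss of material. Our peptide epitope corresponds to the biotin or the dye's groove. There's no polymer here, but an oxidative modification could obstruct it, and every obstructed monomer would be booked as complex.

For this kinase, that's something to test. The qualitative precedent is one protein, MITF, whose monomer band can vanish while most of it still migrates as monomer, probably masked until reduced. So a band that returns with DTT needn't have come down from the larger ones. Choose the first route, the diagonal gel, because it sorts molecules by size before restoring their visibility. Block thiols before lysis, and start by reducing the strip in 500 mM DTT at 65 °C for 15 minutes. Hidden monomer should reappear on the diagonal, and former complexes below it, at the same height. The off-diagonal share of their combined signal is your approximate complexed fraction.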